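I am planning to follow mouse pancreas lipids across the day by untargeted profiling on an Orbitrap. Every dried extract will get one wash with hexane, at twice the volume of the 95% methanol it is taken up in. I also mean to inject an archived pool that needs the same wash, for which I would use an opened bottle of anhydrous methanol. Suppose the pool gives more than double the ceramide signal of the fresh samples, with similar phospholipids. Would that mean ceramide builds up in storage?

I could not blame storage, because the two preparations would also differ in water. In a single 2:1 hexane/methanol partition of mouse pancreas, 5% water cuts the ceramide signal in the methanol by more than half relative to anhydrous methanol. That alone could produce my whole difference. Matching phospholipids would prove nothing, since the major ones stay mostly in the methanol either way. High mass resolution does not change what the cleanup delivers to the vial.

I need one solvent for everything. Methanol with 2% water costs about a quarter of the ceramide signal and curbs the triglyceride and cholesteryl ester carryover that anhydrous methanol allows.

To see what the solvent contributes, I can add deuterated ceramide before extracting a spare piece, split the extract, and partition at 0%, 2% and 5% water. I will measure ceramide, standard and triglyceride in both layers. A fall in methanol with a rise in hexane identifies partition loss.

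I will prepare the pool and the time course alike at 2% water, and only then compare them.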